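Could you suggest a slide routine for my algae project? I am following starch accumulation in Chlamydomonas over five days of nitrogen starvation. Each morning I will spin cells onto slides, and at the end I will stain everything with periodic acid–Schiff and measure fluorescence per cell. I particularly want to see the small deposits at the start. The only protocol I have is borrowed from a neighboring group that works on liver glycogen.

Your polymer is starch, which is insoluble in cold water. Glycogen protocols often use alcohol to prevent leaching, a protection you do not need. With Toxoplasma amylopectin, methanol fixation and storage at −20 °C weakens fluorescence. Trends persist, but similar dimming could hide your earliest deposits.

Give each morning's slides 30 minutes in 4% paraformaldehyde in phosphate-buffered saline, then refrigerate them in plain buffer at 4 °C. I am extrapolating from qualitative evidence, so first try both treatments on one culture for five days, including unstained slides because chlorophyll also fluoresces red.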